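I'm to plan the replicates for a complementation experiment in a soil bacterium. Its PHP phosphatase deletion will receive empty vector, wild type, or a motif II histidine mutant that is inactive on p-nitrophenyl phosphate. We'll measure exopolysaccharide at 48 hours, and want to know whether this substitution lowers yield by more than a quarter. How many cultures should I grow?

A protein that looks dead on a test compound is going into a rescue experiment, which makes me pause. Disabled enzymes can keep enough activity to do their real job. A histidine mutant like this can fail on artificial substrates yet dephosphorylate its partner kinase, so rescue wouldn't establish a noncatalytic role.

But that only misleads if my argument needs the mutant to have zero activity. I'm being asked what the substitution does to yield. If leftover catalysis keeps production normal, then "it doesn't lower yield" is still the correct answer.

So this is ordinary replicate planning. I'll estimate the scatter from three independent transformants per construct, use it to size the experiment for a 25% difference, and grow all three strains together on each day. I'll report the mutant-to-wild-type yield ratio with its confidence interval.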